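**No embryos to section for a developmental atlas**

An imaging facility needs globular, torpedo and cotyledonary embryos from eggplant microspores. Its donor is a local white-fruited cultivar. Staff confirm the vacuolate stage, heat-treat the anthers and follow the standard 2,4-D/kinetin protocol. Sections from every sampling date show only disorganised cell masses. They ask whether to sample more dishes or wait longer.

**Diagnosis.** With staging confirmed, suspect the induction medium. Some genotypes form only callus on the standard recipe, so extra sampling will probably reveal more of the same. They may still form embryos directly on a different one.

**Action.** Make up 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, leaving out auxin. Set up three dishes of 15 staged anthers on this and three on the old medium. Give both eight dark days at 35 °C, then move them to 25 °C with a 16-hour day of diffuse light. After induction, transfer to R medium every 15 days.

Start looking in the first week, when globular structures can already appear, and confirm their organisation in sections. Later stages can follow within a month. Tally embryos and callus separately, and ignore growth from the cut filament, which is somatic.

**Caution.** The alternative is supported only in a few related genotypes. Let these dishes show whether it suits your cultivar before committing to a full imaging series.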